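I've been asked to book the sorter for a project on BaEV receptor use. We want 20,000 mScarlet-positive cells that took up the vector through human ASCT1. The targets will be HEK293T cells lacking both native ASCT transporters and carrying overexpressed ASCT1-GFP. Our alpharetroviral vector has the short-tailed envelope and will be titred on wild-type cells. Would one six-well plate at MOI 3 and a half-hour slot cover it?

Probably not. Wild-type titres mainly report ASCT2, and this ASCT1 line admits BaEV vectors hundreds of times less efficiently. VSV-G would suit plain delivery but wouldn't answer our receptor question.

I'll pilot MOI 3 with spinoculation (1,200×g, 23 °C, 2 hours), expecting only a partial gain. On day 3, I'll count at least 100,000 cells and subtract identically treated double-knockout background. At 0.1% positivity and 50% recovery, we'd need to sort 40 million. That sizing isn't a proven fix, so I'll book only if the measured fraction fits our stock and sorter time.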